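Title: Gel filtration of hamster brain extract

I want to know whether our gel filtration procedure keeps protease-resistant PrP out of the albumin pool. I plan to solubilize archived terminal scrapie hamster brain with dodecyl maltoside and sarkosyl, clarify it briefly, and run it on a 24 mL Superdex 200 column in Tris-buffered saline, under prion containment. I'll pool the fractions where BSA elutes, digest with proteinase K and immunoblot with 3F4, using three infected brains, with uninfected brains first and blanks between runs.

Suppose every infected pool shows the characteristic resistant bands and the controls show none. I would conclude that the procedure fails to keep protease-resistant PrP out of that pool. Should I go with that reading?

The claim we have to support is about where resistant PrP ends up under this procedure. Large scrapie aggregates should emerge near the void volume of this column, roughly 8 mL, while BSA should emerge at roughly 14 mL. So we should ask how bands could appear that late, and whether any route would undermine the claim.

The detergents are the first candidate. Dodecyl maltoside micelles are roughly albumin-sized, and PrP carries a lipid anchor, so it could travel with mixed micelles. Aggregates could also break up during solubilization, drag on the resin, or re-form as detergent dilutes into the running buffer. All of this would matter if we inferred a particle size from the elution position. But each route still delivers PrP to the albumin pool, so each would explain the failure without excusing it.

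Could the bands be ordinary cellular PrP that survived digestion? It may well elute here, and 3F4 recognizes both forms of hamster PrP. However, the uninfected pools are negative, and the infected pools show the characteristic trimmed pattern, whose core retains the 3F4 epitope. Those negative pools also argue against antibody cross-reaction with proteinase K, which runs in a similar region of the gel.

Carryover deserves a look because prions cling to resin and tubing. Running uninfected brains first gives us a clean baseline, and negative blanks make steady leaching unlikely. A detergent-containing sample might dislodge material that a blank does not, but that could not explain the first infected run, which is positive too.

I would go with your reading as it stands, with high confidence and little risk that an artefact is misleading us. The procedure, as run on these extracts, fails to keep protease-resistant PrP out of the albumin pool.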